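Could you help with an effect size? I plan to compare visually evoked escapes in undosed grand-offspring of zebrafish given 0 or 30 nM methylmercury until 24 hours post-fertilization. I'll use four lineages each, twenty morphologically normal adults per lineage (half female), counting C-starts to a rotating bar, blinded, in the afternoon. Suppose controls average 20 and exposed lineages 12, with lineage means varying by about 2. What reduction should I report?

The difference is 20 minus 12, or 8 escapes, which is 40% of the control mean. Fish within a lineage share ancestry, so the uncertainty should rest on four lineages per group. Taking your spread of 2 as the standard deviation of lineage means, the standard error of the difference is about 1.4. With six degrees of freedom, that gives a 95% interval of roughly 4.5 to 11.5 escapes.

Using only morphologically normal adults could understate the total harm if exposed lineages had many more deformed fish. However, the rule applies to both groups and keeps obvious swimming defects out of a visual test, so it simply defines the population your estimate describes. Sex and time of day are matched, and scoring is blind.

Report a 40% reduction in visually evoked escapes among morphologically normal F2 adults, from 20 to 12 C-starts, with a rough 95% confidence interval of 25 to 55% and four lineages per group.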